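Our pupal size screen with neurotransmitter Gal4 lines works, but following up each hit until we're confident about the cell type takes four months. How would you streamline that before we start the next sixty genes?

I'd validate the drivers once, then run hits through a fixed pipeline in batches.

1. Image two independent drivers per class with transmitter and Ilp2 staining, checking for stray expression in insulin-producing cells (IPCs), ring gland, gut and fat body. Common VGAT-Gal4 and Gad1-Gal4 lines label different, partly GABA-negative larval populations, and VGAT-Gal4 includes IPCs. Build the Dicer-2 and Gal80 combinations now.
2. Screen about fifteen genes per batch, including nSyb-Gal4 and Ilp2-Gal4, with three density-matched vials per cross and shared controls.
3. Test each hit simultaneously with a second RNAi, the second driver and neuronal Gal80. Since IPCs are neurons too, subtract them separately from drivers labelling them, using Ilp2-LexA and LexAop-Gal80. Order backup RNAi lines early so shipping doesn't stall you.
4. Provisionally accept the cell class when both RNAis and both drivers agree, neuronal Gal80 abolishes the effect and GFP-verified IPC subtraction doesn't. Park the rest.

Follow-up should then take four to six weeks per batch. Save split-Gal4 confirmation of the class and rescue for the best few genes.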